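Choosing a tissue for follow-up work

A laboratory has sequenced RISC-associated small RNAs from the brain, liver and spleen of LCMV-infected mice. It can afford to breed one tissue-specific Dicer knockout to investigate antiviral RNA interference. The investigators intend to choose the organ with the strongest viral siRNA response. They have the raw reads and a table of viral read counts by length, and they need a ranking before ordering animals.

A ranking based on size alone may favor the organ richest in viral end fragments. These RNAs carry a non-templated 5′ G, persist through RISC purification and appear largely independent of Dicer. Although most are 20 nt long, longer forms overlap siRNAs.

Rebuild the table by aligning reads locally to host and complete viral sequences. Count multimappers once, accept up to three soft-clipped bases, and measure the whole read. At both ends of both segments, flag reads starting with the added G, which is a trailing C in reverse-strand records and may already be in the reference. Leave the remaining terminal reads in place, as likely Dicer products cluster there.

Score each organ as 1,000,000 × unflagged 21–23-nt viral reads on both strands ÷ host miRNA reads. Then restore flagged reads of those lengths and rank again. Exclusion is a precaution that may sacrifice real siRNAs, so a changed order calls for caution. Before committing to breeding, look for a peak near 22 nt on both strands. It is possible that no organ will qualify.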